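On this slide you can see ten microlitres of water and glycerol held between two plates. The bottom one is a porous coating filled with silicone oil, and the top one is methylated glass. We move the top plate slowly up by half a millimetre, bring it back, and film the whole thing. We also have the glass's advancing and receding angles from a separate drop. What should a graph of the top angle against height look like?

Think about how that graph gets made. Oil climbs from the bottom plate, cloaks the bridge and arrives at the glass. You might expect it to make the glass slippery, but it only partly wets that coating, and it can collect in a ridge that pins the edge. Now pull. The bottom contact slides easily at an almost constant angle, so the top contact hardly needs to move. Its angle changes instead, falling as you stretch and climbing as you compress.

You get a long, sloping loop, about twice as wide in angle as the dry range, with no plateaus. So please don't clip your model at the dry limits, or label the loop's tips as advancing and receding angles.

What should you do? Plot radius and angle against height for each plate separately. Dye the oil to see whether it crosses. Then inflate and deflate a sessile drop on the glass, before and after oil arrives, and look for a wider range. The ridge is inferred from indirect evidence, and fast motion or a solid that holds a continuous film may behave differently.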